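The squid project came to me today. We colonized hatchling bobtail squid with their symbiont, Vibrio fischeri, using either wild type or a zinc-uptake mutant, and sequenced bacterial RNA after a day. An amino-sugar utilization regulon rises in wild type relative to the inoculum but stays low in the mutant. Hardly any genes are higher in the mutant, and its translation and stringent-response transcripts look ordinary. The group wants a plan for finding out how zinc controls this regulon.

Before I plan around zinc signaling, I need to know whether this mutant can switch on anything after a day in the animal. A quiescent cell misses whatever wild type induces, which looks like selective repression. The ordinary translation and stringent-response transcripts leave that open, because sequencing reports shares of the RNA pool even when little is being made. The precedent is only one species in cultured macrophages, so I will check directly.

First, I will give both strains an anhydrotetracycline-inducible fluorescent reporter and confirm that it works in culture. Constitutive fluorescence would not answer the question, since old protein keeps glowing.

Next, I will pulse one group of squid soon after colonization and another at the sequencing time, each with vehicle controls, using the shortest pulse that clearly separates wild type from vehicle. I need the early group to show that the inducer reaches the mutant and that its reporter works in the animal.

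I will count all bacteria by an independent label, set the threshold from the vehicle controls, and divide positive cells by total cells for each biological replicate. My comparison is wild type at the same hour, since responders may be a minority. Dead cells are dark too, so I will plate for viable counts in parallel.

If viable mutants respond early but not late, that indicates quiescence. If they still respond late, specific regulation or a different local environment deserves study. If wild type stays dark, the test tells me nothing.

Finally, I will delete the regulon's repressor in both backgrounds and measure a target transcript in culture and in squid. A double mutant that is derepressed in culture yet low in squid clears the repressor. I will also supply zinc and, separately, complement the transporter. Restored growth and expression would implicate shortage without proving a regulatory link. For now, I will report only reduced expression.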